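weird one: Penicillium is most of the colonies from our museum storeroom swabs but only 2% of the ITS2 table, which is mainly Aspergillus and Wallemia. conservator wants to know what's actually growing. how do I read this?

Aspergillus and Wallemia are the better bet for what is growing. Wallemia and many storeroom aspergilli prefer dry conditions and grow poorly on standard media, where a few stray Penicillium spores flourish. Neither result proves growth, though, because plates count dormant spores and sequencing also detects dead material.

I would check in this order:

1. Examine tape lifts from suspect patches, where the conservator permits. Hyphae with sporing structures show growth on the object, while scattered spores suggest settled dust.
2. Plate fresh swabs on DG18 and MY50G alongside your usual medium, at about 25 °C for three to four weeks. Abundant Aspergillus and Wallemia would confirm culture bias. If you already used such media, old, dead growth becomes likelier.
3. BLAST the main Aspergillus sequences. Matches to section Restricti or the former Eurotium species support dry-adapted molds, although ITS2 rarely settles species. If the mismatch persists, run a Penicillium isolate through your sequencing workflow to check that it isn't being lost or mislabeled.
4. Log humidity beside the affected objects and photograph patches monthly, since spread is the clearest sign of activity.

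For now, tell the conservator that dry-tolerant molds are suspected, but active growth is unconfirmed. Isolate visibly affected objects and keep relative humidity below about 55%, particularly near cold walls and inside closed shelving.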